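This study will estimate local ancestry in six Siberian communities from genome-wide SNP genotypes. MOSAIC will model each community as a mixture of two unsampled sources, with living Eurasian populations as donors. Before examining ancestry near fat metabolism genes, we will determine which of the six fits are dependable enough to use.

Source Fst will not qualify a fit, being essentially uncorrelated with expected accuracy in real human data. Rst tracks that accuracy modestly. After reconstructing sources a and b from most probable ancestries, we will compute Rst as the average over panels p of [F(a,p) − F(b,p)]² / (0.5 × [F(a,p) + F(b,p)]), where F is Fst. Expected accuracy will be [ΣX² − (ΣX)²/G] / [ΣX − (ΣX)²/G], averaged over ancestries, for haploid probabilities X at G positions. Inclusion will depend on both measures.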